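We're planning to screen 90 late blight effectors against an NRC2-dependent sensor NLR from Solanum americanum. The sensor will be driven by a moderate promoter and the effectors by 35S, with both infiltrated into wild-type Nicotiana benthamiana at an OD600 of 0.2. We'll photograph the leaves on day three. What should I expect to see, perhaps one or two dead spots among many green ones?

That picture assumes that an imported receptor will sit idle among another species' signalling proteins. Staying off is a property of the whole partnership, though, and exchanging one partner can leave a pathway running without its trigger.

Your sensor will meet N. benthamiana's NRC helpers in every spot. If they suit each other, you may get your few hits. If the pairing fires by itself, expect death nearly everywhere, hiding any real hit and tempting you to discard a good gene. Too few sensors have been examined to give you odds.

Some transferred sensors do activate the resident NRCs without any effector, even from a moderate promoter. So first infiltrate yours alone into wild type and nrc2/3/4 plants. If only wild type dies, move the screen to the knockout, because adding a better helper to wild type leaves the troublesome ones in place. Try S. americanum NRC2, checking that it is quiet with and without your sensor and works with a known sensor and effector. Then put sensor, helper and one effector in every test spot, with sensor plus helper as your negative control.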